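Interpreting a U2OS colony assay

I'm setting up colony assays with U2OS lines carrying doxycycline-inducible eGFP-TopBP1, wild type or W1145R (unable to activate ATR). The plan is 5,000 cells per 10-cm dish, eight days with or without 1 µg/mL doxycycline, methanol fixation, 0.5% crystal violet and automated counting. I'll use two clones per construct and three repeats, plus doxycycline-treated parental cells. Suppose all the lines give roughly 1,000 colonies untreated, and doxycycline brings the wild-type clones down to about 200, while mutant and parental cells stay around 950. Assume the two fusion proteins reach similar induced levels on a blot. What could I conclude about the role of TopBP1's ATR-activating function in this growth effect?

Inducing wild-type TopBP1 cuts colony formation by about 80%, whereas the mutant loses about 5%, the same as parental cells given doxycycline. That excludes drug toxicity as the explanation. Similar induced levels argue against a difference in protein dose, both proteins carry eGFP, and agreement between two clones makes an integration effect unlikely.

Could leaky expression compromise the untreated baseline? To matter, it would have to affect colony formation before induction, yet all the lines give roughly 1,000 colonies untreated. Any slight inhibition from leaked wild-type protein would also shrink the measured drop, so it cannot account for a fivefold reduction confined to that construct.

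You could conclude that overexpressed TopBP1 strongly suppresses U2OS colony formation and that this depends on its ATR-activating function, since W1145R essentially abolishes the effect. Colony counts leave open whether the cells die or stop dividing, but they support excess ATR activation as the cause of the lost clonogenic growth.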